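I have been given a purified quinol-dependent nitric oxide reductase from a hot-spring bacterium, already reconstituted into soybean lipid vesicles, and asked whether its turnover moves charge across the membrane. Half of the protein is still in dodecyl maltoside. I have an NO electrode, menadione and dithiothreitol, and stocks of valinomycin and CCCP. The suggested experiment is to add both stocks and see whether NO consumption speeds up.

Valinomycin can inhibit this kind of enzyme directly, cancelling the acceleration I am looking for, and adding CCCP will not remove it. I will first assay the detergent sample, where no gradient forms, with each compound, both together and solvent alone. If CCCP leaves that rate unchanged, I will use it alone, at about 10 µM, on fresh vesicles. Then I will divide the uncoupled slope by the coupled slope, reading separate traces at the same NO concentration, around 5–10 µM, because high NO can preferentially suppress the uncoupled rate.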